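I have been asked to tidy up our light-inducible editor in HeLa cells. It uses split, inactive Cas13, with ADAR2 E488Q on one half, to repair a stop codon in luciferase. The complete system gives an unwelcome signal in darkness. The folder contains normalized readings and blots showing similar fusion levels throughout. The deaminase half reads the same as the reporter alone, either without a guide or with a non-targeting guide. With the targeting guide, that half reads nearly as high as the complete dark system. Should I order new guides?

The deaminase half leaves the reporter at baseline until the targeting guide is added. That settles my main concern about this architecture. An overexpressed hyperactive deaminase can repair a stop codon unguided, presumably by acting on folded regions of the transcript, and then guide redesign leaves most of the leak. That would have shown up in the no-guide wells, and the blots show that the protein was present. Adding the second Cas13 half contributes little, so dark reassembly is also minor.

The guide accounts for this background, and I will order new ones as proposed.

1. I will tile spacer lengths and mismatch positions, keeping the deaminase and its expression fixed. I will include both 30- and 50-nucleotide spacers, because shortening can cost induced editing.
2. I will read every design in light and darkness, normalized to the control luciferase.
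3. I will choose the highest light/dark ratio that gives enough editing.
4. I will sequence RT-PCR products from the winner, calculating editing as the guanosine peak divided by the summed adenosine and guanosine peaks.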